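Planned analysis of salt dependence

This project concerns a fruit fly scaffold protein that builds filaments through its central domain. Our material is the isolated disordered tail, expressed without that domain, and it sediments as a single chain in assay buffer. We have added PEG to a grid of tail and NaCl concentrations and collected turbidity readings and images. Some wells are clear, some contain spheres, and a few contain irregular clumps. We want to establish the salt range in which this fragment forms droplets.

Build the phase diagram directly from the existing wells, with no change to sample preparation. Assign each well to one of three classes from its images: clear solution, spherical droplets or irregular aggregates. Use blank-subtracted turbidity as supporting evidence only, since it cannot distinguish the last two. At each salt level, report the threshold as lying between the highest clear protein concentration and the lowest that gives droplets, and repeat the wells on either side.

Clumps would deserve a different reading if the starting material consisted of stable oligomers. Crowder can aggregate those before their subunits have any chance to condense, and the remedy is prior disassembly in urea, checked against a mutant that cannot assemble. This fragment lacks the filament-building domain and sediments as one chain, so there is nothing to dismantle. Its clumps count as aggregation under those conditions.

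Before describing any spheres as liquid, check whether they merge or wet the glass. State all conclusions for the tail alone, since the complete scaffold may behave differently.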